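A slice of bee brain spends the night in protease before being swollen for microscopy. You would think antibodies had nothing left to bind, yet staining again can brighten it considerably, possibly because some recognizable pieces remain.

Or take spiders stored for years in strong ethanol without refrigeration. Their RNA can still supply thousands of gene sequences, probably helped by dehydration, since overlapping fragments will do. Neither measurement needs a pristine specimen.

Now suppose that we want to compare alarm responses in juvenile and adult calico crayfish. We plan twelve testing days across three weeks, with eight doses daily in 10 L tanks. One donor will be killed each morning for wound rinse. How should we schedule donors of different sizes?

Notice that we keep remaking a material as though preserving it would silence it, when whatever endures may be plenty. Freezing takes the place of protease or ethanol, and the animal is our detector. By avoiding storage, we may be creating the very donor variation we hope to balance.

Northern crayfish rinse can still cause alarm after about a month at −20°C, even diluted to one donor per 10 L. We don't know why, results across labs are mixed, and ours is another species. So first test fresh against frozen rinse, both diluted tenfold, alongside water. If freezing passes, schedule just three donors in one session. Pool 100 mL from each, freeze daily aliquots immediately, dilute after thawing, and put water controls in every week.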